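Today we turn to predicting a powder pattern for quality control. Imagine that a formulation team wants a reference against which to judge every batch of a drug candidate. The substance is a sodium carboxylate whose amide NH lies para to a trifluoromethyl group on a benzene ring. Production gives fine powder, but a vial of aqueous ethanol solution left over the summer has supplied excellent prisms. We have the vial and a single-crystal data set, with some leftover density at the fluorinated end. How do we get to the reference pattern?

The usual first move is to give the CF₃ two orientations, restrain them and calculate the pattern. But that assumes the molecule survived the summer. In a basic salt like this, prolonged standing in wet alcohol can convert CF₃ into COOH. Split fluorines can conceal the ten surplus electrons, and you would then fail good batches against another substance's pattern. Support for this reaction during crystallisation is limited, and its mechanism is unsettled, so we let the sample decide.

Begin with three specimens: production powder, mother liquor and washed prisms. Measure each by high-resolution electrospray in negative mode, because what crystallises need not match what stays dissolved. A drop of 23.998 daltons is the signature. Fluorine NMR helps too, as the resonance around −60 ppm disappears on conversion.

Next, take the terminal atoms out of your model, refine, and see what the difference map puts back. Trifluoromethyl makes a tripod, with 1.33 ångström legs about 106 degrees apart, or smears into a ring. Carboxyl makes a flat fork opening to about 123 degrees. Ignore the bond to the benzene ring, which measures about 1.49 in both.

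If you see the fork, let two oxygens refine freely. Lengths near 1.21 and 1.31 mean acid, while two near 1.25 mean carboxylate. Find the proton with help from the map and oxygen neighbours 2.5 to 2.7 ångströms away. Then count the sodiums again and revise the formula, because the released acid can alter protonation.

If fluorine is confirmed, the restrained split model is appropriate. Include both compounds only when the prisms show both.

Before calculating anything, demand a featureless map, believable displacements, charge balance and the right mass. A converted crystal gets reported under its own identity and cannot be your reference. Try again with fresh powder, dry solvent and faster growth, and have the team retest stored solutions of related candidates.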